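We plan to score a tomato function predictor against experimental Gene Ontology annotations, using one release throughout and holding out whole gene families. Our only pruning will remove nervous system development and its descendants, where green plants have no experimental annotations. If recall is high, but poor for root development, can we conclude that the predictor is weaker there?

Most people would worry about close homologues leaking into training, but holding out whole families deals with that.

The pruning resembles a different trap, in which a fixed requirement removes one class of true cases. Drug-binding sites, for example, can be wrongly rejected when excess drug fails to block a probe, possibly because the probe binds more tightly. In plant ontologies, cutting below epidermis development similarly erases curated root terms.

That requires true cases inside the rejected class. Your single deleted branch contains no experimental plant annotations, so every correct answer in the benchmark remains available. Prune as planned, calculate recall with its usual uncertainty, and read a clear root deficit as weaker performance on this benchmark.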